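When assigning membrane protein copy numbers to size-exclusion peaks from circularized nanodiscs, it is natural to give the earlier peak more copies. The order can be reversed. Human VDAC1, a 31 kDa beta-barrel, gives two major peaks in nominally 11 nm cMSP1D1 discs: one-copy discs elute first, and two-copy discs elute later. This happens with refolded protein and 3:1 DMPC:DMPG, assembled at 1:6:80 protein:scaffold:lipid and run on Superdex 200 in 100 mM NaCl.

The two-copy discs are oval, with the scaffold touching both barrels. One possible explanation is that the second copy displaces lipid within a belt of fixed length, giving a more compact particle. This isn't established, and the discs may instead assemble with too little lipid around existing dimers.

Matching elution volumes do not imply matching copy numbers either. With the 9 nm scaffold cMSP1D1ΔH5 at 1:6:55, VDAC1 gives a single nanodisc peak, preceded by a high-molecular-weight peak that is most likely protein-lipid aggregates. The nanodisc peak holds mostly one-copy discs, yet elutes at roughly the same volume as the two-copy cMSP1D1 discs. It is also a mixture. Expect about two thirds of its particles to be smaller than nominal, with no visible lipid and no resolved N-terminal helix inside the pore.

Keep the peaks separate, and do not transfer copy numbers between co-eluting preparations made with different scaffolds. Single-particle cryo-EM of each peak works for counting copies, and maps at about 7 Å distinguish one VDAC1 barrel from two.

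For a cheap, provisional check, remove empty discs and run each peak on SDS-PAGE beside known amounts of protein and scaffold. With two scaffolds per disc, the average copy number is twice the protein:scaffold molar ratio. A later peak with about double the earlier peak's ratio points to reversed order.

The reversal isn't established for other proteins, higher copy numbers, linear or larger scaffolds, or other lipids, assembly ratios, buffers or columns, so don't assume either order there. The usual order still applies when extra copies increase the particle's hydrodynamic size, as in aggregates.

When you want two-copy VDAC1 discs in cMSP1D1 under these conditions, pool the later peak. In other systems, count the copies before choosing which peak to pool.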